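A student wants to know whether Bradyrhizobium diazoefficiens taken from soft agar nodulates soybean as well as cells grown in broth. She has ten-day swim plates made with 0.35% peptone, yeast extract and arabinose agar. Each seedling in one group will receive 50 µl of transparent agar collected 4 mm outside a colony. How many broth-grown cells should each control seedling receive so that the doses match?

The matching dose is 0.05 ml multiplied by the agar's viable density, C, so everything depends on C.

Assigning the visible edge a broth-like turbidity threshold and extrapolating a steep exponential decline gives about 10⁵ CFU/ml, or 5,000 CFU per seedling. However, hazy agar can conceal dense populations, and motile cells appear to run ahead of visible growth. Expect nearer 10⁷ CFU/ml at this distance, or 500,000 CFU per seedling. The extrapolation could underdose the controls 100-fold, making a dose effect look like superior nodulation.

That expectation rests on one strain, so she should measure C on matched plates beforehand. She adds 100 µl of agar to 900 µl of diluent, vortexes for 30 seconds, shakes for 10 minutes and vortexes again. She plates triplicate 20 µl drops at total dilutions, D, of 10⁻² to 10⁻⁶ and counts after about five days.

Each drop contains 0.02 × D ml of original agar, so its mean count is N = 0.02 × D × C. The control dose is therefore 0.05 × N/(0.02 × D), or 2.5N/D CFU.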